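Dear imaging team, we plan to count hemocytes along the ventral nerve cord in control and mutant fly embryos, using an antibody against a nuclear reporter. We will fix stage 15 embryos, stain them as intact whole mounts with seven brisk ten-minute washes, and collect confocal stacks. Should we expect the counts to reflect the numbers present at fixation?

Thanks for the details. Repeated rinsing before a count can select for whatever is best attached, provided that the rest can float away.

That can happen on dissected imaginal discs, where hemocytes lie exposed. Unwashed loads are variable, three or four gentle washes can bring out recruitment, probably through firmer adhesion, and vigorous washes can wipe it out. Reports are mixed, so disc users should check a wash series.

Your hemocytes, however, are fixed inside an intact embryo and have no route into the buffer. Washing cannot sort them by grip, so expect representative counts. Keep your seven washes and count the same segments in both genotypes.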